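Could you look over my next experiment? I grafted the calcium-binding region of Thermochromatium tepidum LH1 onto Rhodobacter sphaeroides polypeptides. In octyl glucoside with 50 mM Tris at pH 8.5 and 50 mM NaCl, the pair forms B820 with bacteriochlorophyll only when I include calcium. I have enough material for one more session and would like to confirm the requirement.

Most people would repeat this in classic phosphate buffer alongside wild type. However, phosphate raises ionic strength to about 0.12 M and precipitates calcium, while wild type tolerates it and would falsely reassure you. Your present 0.065 M may already suppress weak calcium-free assembly.

Work near 0.02 M instead, using 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL without salt. Compare no addition, 5 mM CaCl₂, and 15 mM NaCl, which matches the calcium tube's ionic strength. Any calcium-free assembly rules out a strict requirement. These limits are thinly established, so spend leftover material on a salt series.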